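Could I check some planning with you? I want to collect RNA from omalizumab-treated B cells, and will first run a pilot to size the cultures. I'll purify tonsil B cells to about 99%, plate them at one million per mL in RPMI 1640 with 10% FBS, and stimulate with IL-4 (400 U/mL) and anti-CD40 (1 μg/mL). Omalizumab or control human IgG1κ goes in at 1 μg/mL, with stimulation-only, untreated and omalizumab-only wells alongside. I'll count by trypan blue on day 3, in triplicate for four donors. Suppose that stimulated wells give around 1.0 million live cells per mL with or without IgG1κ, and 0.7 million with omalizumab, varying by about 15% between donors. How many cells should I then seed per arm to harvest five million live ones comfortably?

I'd seed ten million cells per arm, in 10 mL at your pilot density.

The omalizumab arm sets the requirement. You get back 0.7 live cells for each one plated, so five million needs about 7.1 million seeded for an average donor. A donor 15% below that returns about 0.6, which takes you to 8.4 million. Ten million should give about seven million typically and six million from that poorer donor, leaving some room for losses during washing. The stimulated controls should give about ten million each.

I did wonder whether the drop could come from omalizumab's Fc region engaging FcγRIIb on the B cells. But your IgG1κ control carries the same type of Fc at the same concentration and leaves the count unchanged, and monomeric IgG at roughly 7 nM barely occupies that low-affinity receptor. Simple Fc binding is therefore an unlikely explanation. In any case, the yield you need to plan around is 0.7, whatever causes it.

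Keep the density and medium depth similar when you scale up, and harvest on day 3 so that the pilot figures apply. If you also want RNA from the untreated and omalizumab-only arms, size those from their own pilot counts, since unstimulated B cells usually survive less well. For the three stimulated arms, set aside 30 million purified cells per donor.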